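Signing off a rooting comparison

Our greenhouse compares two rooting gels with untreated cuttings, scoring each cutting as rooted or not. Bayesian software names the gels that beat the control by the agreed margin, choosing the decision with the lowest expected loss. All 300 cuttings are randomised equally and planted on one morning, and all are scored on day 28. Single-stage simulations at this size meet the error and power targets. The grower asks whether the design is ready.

1. Check whether early results can change allocation. Expected-loss dropping can inflate false positives, probably by freezing chance estimates, and then calls for a larger first stage. Here every cutting is planted and scored together, so no group can be dropped.
2. Accept the existing simulations, because they describe the experiment as it will actually run. There is no interim look or stopping threshold to calibrate.
3. Approve the design and apply the planned decision rule once at day 28, since that is the analysis whose error rates were checked.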